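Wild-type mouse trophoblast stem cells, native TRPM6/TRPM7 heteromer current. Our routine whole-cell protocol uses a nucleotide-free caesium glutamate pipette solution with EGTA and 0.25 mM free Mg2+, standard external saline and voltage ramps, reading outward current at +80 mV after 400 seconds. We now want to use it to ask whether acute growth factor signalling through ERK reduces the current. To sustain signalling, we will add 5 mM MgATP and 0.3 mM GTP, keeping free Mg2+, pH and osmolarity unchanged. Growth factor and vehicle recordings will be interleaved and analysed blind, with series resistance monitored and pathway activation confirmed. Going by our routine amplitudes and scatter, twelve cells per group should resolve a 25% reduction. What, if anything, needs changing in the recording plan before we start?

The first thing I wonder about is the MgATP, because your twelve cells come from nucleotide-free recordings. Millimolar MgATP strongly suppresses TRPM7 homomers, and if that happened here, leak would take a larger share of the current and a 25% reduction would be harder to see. You do have TRPM6 in the complex, so I'd want to know how much shelter it gives at native expression levels. Holding free Mg2+ at 0.25 mM won't answer that, because MgATP inhibits in its own right.

You couldn't reason your way to the amount; it's been measured in this preparation, though the evidence is still thin. Heteromers can look immune when overexpressed, yet the endogenous current in these cells is still quite sensitive, and 5 mM typically cuts it to about a third. The exact fraction may differ with your solutions. Still, you'd probably be starting from a heavily inhibited baseline, with much the same leak and noise as before, and a negative result from twelve cells would be hard to trust.

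I'd drop the MgATP to 2 mM and leave the GTP at 0.3 mM, adjusting added magnesium to keep the free level unchanged. That should give you a good deal more current while still feeding the kinases, provided your activation check holds up at the lower concentration. Then spend a day or two comparing this solution with your routine one, and choose the number of cells from the size and spread of the currents you actually get with nucleotides in the pipette.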